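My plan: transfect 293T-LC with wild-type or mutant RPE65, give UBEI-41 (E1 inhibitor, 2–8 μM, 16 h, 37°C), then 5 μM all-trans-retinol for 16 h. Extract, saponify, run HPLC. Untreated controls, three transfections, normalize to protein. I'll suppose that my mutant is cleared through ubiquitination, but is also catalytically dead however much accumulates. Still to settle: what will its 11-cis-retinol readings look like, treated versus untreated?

The amount of 11-cis-retinol formed depends on both the amount of RPE65 and the activity of each molecule. Inhibiting E1 should slow clearance of this mutant and raise the first quantity, but the second is zero by assumption. The LRAT and CRALBP in 293T-LC cells supply ester substrate and bind product, without providing appreciable isomerase activity themselves.

One concern is that 2–8 μM UBEI-41 might inhibit E1 only weakly. That could hide the rescue of an active but unstable mutant. Here it cannot change the prediction, because no inhibition and complete inhibition both leave the cells without working enzyme.

Treated and untreated cultures may also differ in health. Prolonged E1 inhibition can reduce cell mass or alter retinol handling, and dividing by total protein need not cancel this. A fixed background peak divided by a fifth less protein would appear 25% larger, for example. Such background could come from nonenzymatic isomerisation during incubation and workup, although that yields mainly 13-cis and 9-cis isomers and very little 11-cis. With the isomers resolved, the effect would be a small shift in a trace signal, far short of meaningful rescue, and it would be evident from the raw peak areas.

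The mutant's 11-cis-retinol readings should therefore be undetectable or at background in both treated and untreated cells, with no real dose-dependent increase, while wild type gives a clear peak. Mutant protein may accumulate with treatment, but product will not follow. The flat readings would not argue against clearance through ubiquitination, because this activity assay cannot report the abundance of a dead enzyme. Demonstrating that part requires an RPE65 immunoblot from parallel wells, ideally with loss of ubiquitin conjugates confirming that the inhibitor worked.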